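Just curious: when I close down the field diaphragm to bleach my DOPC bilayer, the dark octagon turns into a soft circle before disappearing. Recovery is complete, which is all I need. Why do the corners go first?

The corners go first because diffusion erases fine detail fastest. The time it takes to blur a feature scales with the square of its size, so a corner a fifth as wide as the octagon fades about 25 times sooner than the whole spot.

- At a corner, fresh lipid arrives across two neighbouring edges, whereas the middle of an edge is supplied from just one side.
- Diffusion in DOPC has no preferred direction, so once the corners are lost, what remains is a round, roughly Gaussian dip that widens and fades.

This is just what a healthy fluid bilayer should do. If you ever see the octagon brighten while its corners stay sharp, that points to dye recovering in place or exchanging from solution instead of diffusing laterally.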